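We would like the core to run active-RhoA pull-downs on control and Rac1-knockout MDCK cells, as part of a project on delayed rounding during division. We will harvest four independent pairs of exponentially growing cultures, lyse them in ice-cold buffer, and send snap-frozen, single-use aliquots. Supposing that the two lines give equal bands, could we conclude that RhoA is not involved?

Decay of active RhoA in transit would be most people's first concern, but frozen single-use aliquots take care of it.

What limits your conclusion is that each band summarizes a mixed population. Something pronounced in a minority then looks like a faint property of everyone, or escapes notice. In yeast genomics, a catalogue of unstable transcripts shows a shallow average dip in DNA packaging at transcript ends. The dip comes mainly from a minority of entries, possibly misclassified, as plotting the groups apart reveals.

Your minority would be the cells about to divide. A doubling in a tenth of the culture would strengthen the band by only about 10%, which a pull-down could easily miss. Equal bands therefore would not clear RhoA.

Rac1 loss raises RhoA activity specifically in G2 in collecting duct cells, whose asynchronous lysates look normal. MDCK cells may differ, so please send three conditions per line: asynchronous, G1/S after a double 2 mM thymidine block, and G2 after about 9 µM RO-3306 for 16–20 hours. Confirm comparable enrichment by DNA content first, and lyse without a recovery period. We will check cyclins E and B1, then compare the lines within each condition, which should show whether a G2 excess is being hidden.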